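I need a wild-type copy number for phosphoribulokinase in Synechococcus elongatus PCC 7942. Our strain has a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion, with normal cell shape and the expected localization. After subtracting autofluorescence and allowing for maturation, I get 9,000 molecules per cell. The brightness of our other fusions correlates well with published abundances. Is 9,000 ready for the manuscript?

The C-terminal mNeonGreen-3xFLAG tag stands out, because in this organism it tends to leave cells with about half the usual amount of protein, even for Calvin cycle enzymes. Your correlation would look just as good if every fusion were halved. Divide by the tagged-to-wild-type ratio, taking 0.5 as the default, and report roughly 18,000 copies. Call that provisional, since the evidence covers few proteins and yours might lose nothing. To settle it, compare shared native peptides in matched tagged and wild-type lysates by mass spectrometry.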